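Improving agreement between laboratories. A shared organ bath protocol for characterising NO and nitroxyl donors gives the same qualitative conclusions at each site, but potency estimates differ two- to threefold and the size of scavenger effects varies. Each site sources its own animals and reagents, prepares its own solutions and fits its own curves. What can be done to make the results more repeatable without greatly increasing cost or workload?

The best return is likely to come from verifying donor concentrations, matching precontraction and analysing all curves with one script. A two- to threefold spread is only 0.3 to 0.5 log units, which is common between laboratories, so the protocol probably needs only tightening.

Begin by refitting existing raw data centrally, with the same baseline, constraints and exclusion rules. This needs no animals and shows how much disagreement comes from analysis. Then add a page to the protocol covering these points:

- Check donor stocks by UV absorbance on the day, at about 237 nm for Angeli's salt and 250 nm for DEA/NO. Keep stocks and dilutions in ice-cold 10 mM NaOH, since both decompose within minutes in the bath.
- Titrate precontraction to 60 to 70% of a defined KCl response, because higher tone lowers apparent potency.
- Specify scavenger preparation and timing. For example, add freshly dissolved, neutralised cysteine at 3 mM three minutes before dosing, and protect hydroxocobalamin from light.
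- Include the same chelator everywhere, such as 25 µM EDTA. Trace copper varies with water and salts, and may weaken or hide scavenging by oxidising cysteine and converting nitroxyl to NO. Have each site confirm that cysteine inhibits Angeli's salt in its buffer.
- Fix dosing intervals and bubbling, and measure temperature and pH in the bath, as these govern donor breakdown and NO loss.
- Run a reference donor in every experiment. Report relative potency alongside pEC50, and express scavenger effects as within-animal log shifts and changes in maximum, which cancels much of the site difference.

If the gap persists, send one batch of donors and scavengers to every site and compare it with local reagents on rings from the same three or four animals. Convergence implicates the reagents and justifies buying shared lots. Continued disagreement points to tissue or technique, so compare strain, sex, age, resting tension and endothelial status, and exchange videos of mounting and dosing.

A common animal supplier is rarely worth the expense. Agree a realistic target beforehand, such as relative potencies within twofold, and keep a shared chart of reference results to catch drift early.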